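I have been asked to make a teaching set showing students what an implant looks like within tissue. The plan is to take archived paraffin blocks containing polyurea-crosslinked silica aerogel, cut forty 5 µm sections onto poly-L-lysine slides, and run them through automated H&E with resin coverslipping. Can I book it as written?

I would be trusting a thin layer to stay put through liquids it has not yet met. Looking sound beforehand is no guarantee, as adhesion can fail on wetting. Ionic liquids can lift a complete carbon coating, leaving chemists measuring droplets on the support below.

My vulnerable layer is the aerogel. I could use up the blocks and hand students forty holes that they would take for cysts.

Although this aerogel tolerates processing and sectioning, it readily detaches from poly-L-lysine early in staining, and silane or Superfrost won't rescue it. I'll request egg albumin-coated glass, which retains it through H&E and coverslipping. The evidence is slim, so one section goes first, checked before dewaxing and after coverslipping. If the implant stays, I'll cut the rest.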